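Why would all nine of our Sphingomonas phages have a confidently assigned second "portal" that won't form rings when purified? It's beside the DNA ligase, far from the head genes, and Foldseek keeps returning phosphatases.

It's most likely a phosphatase mislabeled as a portal. Tailed phages normally have one portal, encoded near the terminase, and your other evidence all points away from a second. A confident score measures similarity to a database family, whether or not its name is right, so nine matches may be one mistake repeated.

Its position beside the ligase suggests nucleic acid end repair or nucleotide metabolism. Check that the Foldseek hits cover most of the protein and retain the catalytic residues, then run HHpred against PDB and confirm that each phage's other portal has the expected fold.

I'd stop looking for rings and test your purified protein on p-nitrophenyl phosphate with magnesium or manganese, alongside an active-site mutant. If that's negative, try nucleotides and 3′-phosphorylated oligos, since specific phosphatases can ignore generic substrates. Meanwhile, if the structural checks hold, annotate it as a putative phosphatase, recording the original label, database release and your evidence. Otherwise, call its function uncertain.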